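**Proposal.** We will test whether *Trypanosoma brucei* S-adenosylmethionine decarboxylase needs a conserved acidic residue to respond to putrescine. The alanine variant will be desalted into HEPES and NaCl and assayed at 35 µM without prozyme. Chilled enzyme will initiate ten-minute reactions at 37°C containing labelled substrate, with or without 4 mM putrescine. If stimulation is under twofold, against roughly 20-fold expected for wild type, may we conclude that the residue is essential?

**Review.** The inference rests on one observation made shortly after first exposure. At that point, a system that responds slowly is indistinguishable from one that cannot respond. Neurons in thick, cool spinal slices seem resistant to a briefly applied channel blocker that works given ninety minutes, probably partly because it is slow to reach them.

Here the variant would see putrescine for just ten minutes. Even the normal enzyme appears to activate slowly at millimolar concentrations, for reasons not established. A fully responsive variant could thus give a small ratio, and the residue would be credited with a role that it doesn't have.

Please preincubate the putrescine and buffer arms alike for two hours at 37°C, capped, and initiate with prewarmed substrate, keeping putrescine at 4 mM. That reportedly brings stimulation to its maximum while leaving basal activity alone. Run wild type, also without prozyme, alongside. Since the variant could be slower or less stable, assay both arms after 0, 30, 60, 120 and 180 minutes before calling it unresponsive.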